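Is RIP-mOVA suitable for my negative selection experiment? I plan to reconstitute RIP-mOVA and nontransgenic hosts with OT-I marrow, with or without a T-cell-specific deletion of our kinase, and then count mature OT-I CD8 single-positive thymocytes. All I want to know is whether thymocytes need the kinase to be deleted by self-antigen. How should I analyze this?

Most people would compare OT-I counts in hosts with and without OVA for each donor genotype, and that is right here. RIP-mOVA needs extra care when you claim that dendritic cells acquired their antigen, because standard RT-qPCR finds Ova RNA in several medullary antigen-presenting subsets, leaving open who makes the protein. Your question concerns the thymocyte's response, and both genotypes meet the same antigen sources, whichever cells those are. Go ahead as planned, and read a smaller OVA-dependent loss of mutant cells as impaired deletion.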